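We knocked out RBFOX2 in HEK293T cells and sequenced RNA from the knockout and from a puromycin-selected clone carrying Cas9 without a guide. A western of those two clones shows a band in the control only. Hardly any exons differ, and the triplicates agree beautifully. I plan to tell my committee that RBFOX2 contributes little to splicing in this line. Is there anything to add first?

First compare your control with the original HEK293T cells. A selected clone can show a band yet hold far less protein, leaving only the most sensitive exons to differ from the knockout. Triplicates all share that bias.

Blot both clones beside twofold dilutions of parental lysate, normalise to loading, and read off the control's RBFOX2 level. If it is low, choose controls near the parental level. Then compare included/(included + skipped) across knockout, control and parental cells. Until then, tell your committee that the clones differ little, but regulation at normal levels remains possible.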